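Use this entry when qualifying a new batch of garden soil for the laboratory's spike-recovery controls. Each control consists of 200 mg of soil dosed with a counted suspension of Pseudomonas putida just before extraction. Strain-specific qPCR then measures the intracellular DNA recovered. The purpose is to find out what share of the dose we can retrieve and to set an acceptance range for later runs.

Separate the cells from the soil first, then lyse them with the solids returned. Fresh spikes give less DNA when washed soil is simply bead-beaten whole.

1. Wash for 5 minutes in 1800 µL of PBS with 5 mM EDTA to release cells. Settle the soil at 500×g for 10 minutes and keep the liquid.
2. Give the soil a second wash of 5 minutes in 200 µL of 0.125% trypsin. Stop the enzyme with 50 µL of 0.125% trypsin inhibitor for 5 minutes, and spin likewise.
3. Collect the suspended cells from both liquids at 10,000×g for 30 minutes. Use 4 °C for each spin.
4. Bead-beat pellet and soil together, because this recipe outperforms the cells-only one in soil. Do not extend it to sediment, where it can fail badly.
5. Confirm the benefit here, as it is not consistent across labs. Compare native 16S in triplicate from pellet plus soil, pellet alone, and washed soil lysed whole, diluting to spot inhibition.
6. Set the acceptance range using whichever preparation yields most.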